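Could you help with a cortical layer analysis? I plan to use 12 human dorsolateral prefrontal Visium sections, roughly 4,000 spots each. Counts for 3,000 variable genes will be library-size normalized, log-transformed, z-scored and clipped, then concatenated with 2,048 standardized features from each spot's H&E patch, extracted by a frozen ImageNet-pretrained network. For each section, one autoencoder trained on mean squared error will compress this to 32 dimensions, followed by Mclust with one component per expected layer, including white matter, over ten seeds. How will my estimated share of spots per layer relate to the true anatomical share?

Let's start with what the autoencoder is rewarded for. We give it 3,000 gene columns and 2,048 image columns of similar variance, so the images supply about 40% of the total. That looks balanced, but a 32-dimensional bottleneck trained on squared error keeps the variance shared across many columns.

Visium counts are sparse, so most of our z-scored gene variance is independent noise. As a rough estimate, 32 components might capture 10% of it, or 300 units. Network features are strongly correlated, so 32 components might capture 60%, or 1,200 units. We should therefore expect images to occupy most of the embedding, although the strongest expression gradients will survive.

Would that hurt us? It would matter little if the features mainly tracked layers. They do see white matter and cell density, but also staining, focus, folds and vessels, while neighbouring layers look similar in small patches. Mclust must return the requested number of components, so it can spend several on appearance while merging real layers. Ten seeds will share that bias.

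So we should expect the estimated shares to match anatomy poorly. White matter, and perhaps layer 1, may come out about right. Thin layers 2 and 4 will probably be absorbed into mixed clusters and thick layers split, with errors varying by section and no consistent correction factor. Before reporting shares, we should run an expression-only version, reduce each modality separately and downweight the images, then compare both with layers annotated from histology and markers.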